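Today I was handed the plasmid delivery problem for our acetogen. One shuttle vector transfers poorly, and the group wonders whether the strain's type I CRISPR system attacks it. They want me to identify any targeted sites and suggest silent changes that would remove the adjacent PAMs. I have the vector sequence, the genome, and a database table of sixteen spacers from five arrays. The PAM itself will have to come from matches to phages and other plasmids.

With so few spacers per array, the table may include repeat sequence in each one. Eight stray bases would add roughly six mismatches, so I could wrongly clear the vector. At the 5′ end, they would also make me look past the PAM and change the wrong bases. I will therefore first stack the distinct, oriented spacers of each repeat family by either end. If several terminal columns barely vary, I will return that block to the repeat and check that the internal repeats agree. Only then will I search.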